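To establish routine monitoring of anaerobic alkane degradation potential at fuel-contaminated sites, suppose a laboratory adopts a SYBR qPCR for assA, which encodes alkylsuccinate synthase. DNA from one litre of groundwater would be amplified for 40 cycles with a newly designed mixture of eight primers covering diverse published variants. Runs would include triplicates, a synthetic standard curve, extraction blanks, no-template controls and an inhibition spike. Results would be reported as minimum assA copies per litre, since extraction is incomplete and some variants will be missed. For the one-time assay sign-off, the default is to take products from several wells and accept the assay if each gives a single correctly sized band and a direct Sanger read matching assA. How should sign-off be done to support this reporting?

I need the reported number to be a lower bound. Incomplete extraction, missed variants and inhibition all push it down, so they are compatible with "minimum". What could break the claim is signal counted as assA that comes from something else.

Blanks and no-template controls cover contamination and dimers formed without sample. Neither contains groundwater community DNA, and nor does the synthetic standard. Eight new primers over 40 cycles have many opportunities to misprime on that DNA, especially where assA is scarce. SYBR reports any double-stranded product, so the standard's fluorescence could be all target while a sample's is only partly target.

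Would the default catch that? A gel reveals abundant products of the wrong size, but one band can contain many sequences of similar length. Direct Sanger sequencing gives the dominant base at each position. A substantial share of unrelated products, each individually rare, could sit as low background beneath a readable assA sequence. Conversely, a genuine mixture of assA variants could give a messy trace and fail. So the default shows that assA is present without showing how much of the product it represents. I can't rely on extraction losses to offset overcounting, since neither has been measured.

I need to classify individual molecules, and amplicon sequencing does that at modest one-time cost. Endpoint read fractions won't be exact correction factors for Cq, but they can show whether off-target product is substantial. Library preparation loses short products, so the gel remains useful.

I would sign off by deep sequencing the whole product, without excising the band, from wells spanning the sites and concentrations, including near the reporting limit. I would require a single band and a preset share of reads, say 95%, to be assA rather than related glycyl radical enzyme genes or other DNA, keeping unassigned reads in the denominator. Minimum copies per litre should be reported only over the range that passes.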